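How would I know if a signal in exactly the right place belonged to something else? I've been reading about an antibody that gives bands at both sizes of the protein RUFY1. Deplete RUFY1 in HeLa cells and the lower band stays, because the antibody also binds an unrelated protein of that size. Summing the bands overstates abundance.

What I take from this is that position alone can't tell me how many sources I'm measuring.

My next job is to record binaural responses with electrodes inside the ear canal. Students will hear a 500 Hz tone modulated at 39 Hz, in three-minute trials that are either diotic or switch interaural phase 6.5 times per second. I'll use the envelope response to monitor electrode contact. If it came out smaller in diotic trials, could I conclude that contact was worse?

My 39 Hz bin is identified by position alone, just like that lower band. The response to switching has harmonics, and the sixth is 39 Hz. That is my unrelated protein, except that it appears in only one condition and can add or cancel according to phase. An apparent diotic deficit might really be a switching surplus, so I couldn't blame contact.

At the mastoid, periodic switching tends to raise the peak near 40 Hz, although isolated phase changes suppress the response. Harmonics may explain that, and for ear-canal electrodes I can only suspect it. I'll average complex spectra over four-second epochs and compare switching peaks at 32.5 and 45.5 Hz with the gap between conditions. If they're similar, I'll judge contact from nonharmonic noise and rejected epochs. I'll also pilot 78 Hz modulation, where the harmonics should have dwindled, and inspect 71.5 and 84.5 Hz before trusting that envelope response as my monitor.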